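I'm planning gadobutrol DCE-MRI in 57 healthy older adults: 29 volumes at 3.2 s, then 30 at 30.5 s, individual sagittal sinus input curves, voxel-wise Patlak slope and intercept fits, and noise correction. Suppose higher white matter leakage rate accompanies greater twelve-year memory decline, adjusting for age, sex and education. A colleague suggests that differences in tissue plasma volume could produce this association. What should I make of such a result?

Your colleague's concern turns on whether gadobutrol in blood gets counted as gadobutrol that has leaked. Patlak fits these separately: the intravascular contribution follows the plasma curve and sets the intercept, while leakage follows its integral and sets the slope. Your roughly 90 seconds of fast sampling and 15 minutes of slower sampling distinguish those shapes. Gadobutrol binds proteins negligibly, stays outside blood cells and is not metabolised, so it offers no appreciable vascular reservoir that would mimic accumulation. More plasma therefore mainly raises the intercept.

Some crossover could come from the way the curves are measured. The concentrated bolus can distort the sinus peak, and sinus blood is slightly delayed relative to tissue, but those errors mainly affect the first pass, whereas later points carry the slope. Individual input curves account for dose, flush and renal clearance, and haematocrit error scales both parameters only modestly. Noise can couple the fitted parameters, but it tends to push them in opposite directions, and your correction addresses the noise floor. To explain your finding, the remaining error would need to be comparable to between-person leakage differences and also track memory decline. Nothing here suggests that.

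There is also a physiological link, because leakage rate reflects permeability multiplied by vessel surface area. More vessels could mean more leakage through equally tight walls. However, that would require people with greater decline to have more white matter vasculature, whereas ageing and small vessel disease generally reduce it. This would more likely weaken your association than create it.

I would read the result as an association between greater white matter blood-brain barrier leakage and greater memory decline, with plasma volume an unlikely explanation. You can answer your colleague directly by adding the fitted plasma volume to the regression, and I would expect the association to persist. It would not by itself establish that leakage caused the decline.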